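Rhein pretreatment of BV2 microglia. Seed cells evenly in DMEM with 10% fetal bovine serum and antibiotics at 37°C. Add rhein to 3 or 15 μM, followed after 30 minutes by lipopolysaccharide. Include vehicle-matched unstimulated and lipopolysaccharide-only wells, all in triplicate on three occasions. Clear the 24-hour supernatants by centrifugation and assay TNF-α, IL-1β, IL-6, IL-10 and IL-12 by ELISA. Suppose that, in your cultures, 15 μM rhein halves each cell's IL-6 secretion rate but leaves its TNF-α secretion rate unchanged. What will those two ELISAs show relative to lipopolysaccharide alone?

What reaches each ELISA is the secretion per cell, summed over the cells present for 24 hours, less whatever is lost along the way. At the source, the concern is that rhein might kill cells or slow their division, lowering both cytokines. To halve a reading by itself, it would need to halve the average number of secreting cells. Rhein can be toxic at higher concentrations, but 15 μM is modest, particularly in 10% serum, where albumin binds much of it. The wells also start with equal numbers, and much of the TNF-α appears in the first several hours, before growth could diverge. As a rough estimate, even a 10% shortfall in cells developing by the end would lower the accumulated cytokine by only about 5%.

After secretion, some cytokine will bind receptors, be degraded or stick to plastic, and TNF-α may decline from its early peak. Those losses should take similar fractions from treated and control wells, so they largely cancel. Centrifugation removes cells and debris, including membrane-bound TNF-α and unreleased IL-6, but leaves the secreted proteins you want in the supernatant.

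At the plate, rhein's yellow colour could in principle add absorbance near 450 nm. In a sandwich ELISA, however, it is washed away well before the substrate develops, so it should contribute essentially nothing. With samples diluted into the standard range, the calculated concentrations will track those in the medium.

You should therefore see IL-6 at about 50% of the lipopolysaccharide-only value and TNF-α at about 100% with 15 μM rhein. The preserved TNF-α would itself argue against substantial early cell loss and support a selective reduction in IL-6 secretion.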